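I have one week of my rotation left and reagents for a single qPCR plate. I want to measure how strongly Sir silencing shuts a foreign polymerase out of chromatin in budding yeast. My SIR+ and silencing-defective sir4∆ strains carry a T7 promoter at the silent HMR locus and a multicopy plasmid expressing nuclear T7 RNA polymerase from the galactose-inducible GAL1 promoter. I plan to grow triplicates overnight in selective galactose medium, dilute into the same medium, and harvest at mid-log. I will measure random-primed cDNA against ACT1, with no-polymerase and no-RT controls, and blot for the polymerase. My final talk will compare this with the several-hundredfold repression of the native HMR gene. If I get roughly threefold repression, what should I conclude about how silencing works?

Threefold repression would seem to show that Sir chromatin is a weak physical barrier, and that native silencing mostly targets something specific to RNA polymerase II. That reading needs testing against other sources of a small ratio.

Genomic DNA and host transcription through the locus are covered by the no-RT and no-polymerase controls. Unequal polymerase expression would show on the blot. T7 transcripts lack normal caps and may be unstable, but similar decay in both strains largely cancels, and random priming does not require a tail.

The polymerase itself is harder to dismiss. It is an active enzyme that unwinds DNA and can disturb nucleosomes, here made from a strong promoter on a multicopy plasmid. Overnight galactose keeps it abundant for several generations, including every passage of a replication fork through HMR. A rare entry could loosen the chromatin and make further entry easier. Meanwhile, output from the open sir4∆ promoter may already be at its ceiling. A strong initial barrier could thus end up looking like a threefold one. This is a risk, not an established effect, but none of the controls detects it, and the native repression figure comes from cells without this exposure.

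A short induction separates the explanations by presenting polymerase to chromatin that formed without it. Parallel triplicates can be grown in selective raffinose, which avoids glucose repression, and harvested about an hour after adding galactose, with the planned blot confirming comparable polymerase. Two strains under short, overnight and no-polymerase conditions make eighteen samples. Two amplicons in duplicate occupy 72 wells, leaving 24 for no-RT and water controls.

Much stronger repression after short induction would indicate a barrier that prolonged or heavier exposure overcomes. Roughly threefold in both, with signals clearly above background, would support the view that simple exclusion is insufficient to explain native silencing, without identifying the missing step.

The short induction should therefore go on the plate. On its own, the overnight result would justify only the statement that Sir silencing reduces T7 transcript levels threefold during sustained polymerase expression.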